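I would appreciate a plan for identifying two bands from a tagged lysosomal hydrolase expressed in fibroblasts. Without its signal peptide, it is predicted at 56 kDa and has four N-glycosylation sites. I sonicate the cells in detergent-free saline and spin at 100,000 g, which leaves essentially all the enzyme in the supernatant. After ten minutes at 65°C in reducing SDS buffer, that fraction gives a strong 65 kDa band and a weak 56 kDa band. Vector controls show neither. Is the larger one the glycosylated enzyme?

Very likely, and a routine digest will tell you. A strong band just above prediction is suspect when a protein with many membrane-spanning helices has been extracted and heated in SDS, because it can be an aggregate. Such a protein would have pelleted with the membranes in your spin. Yours stays in solution without detergent, so you have no need for a separate mild-detergent preparation and can keep heating your samples.

1. Prepare fresh supernatant with protease inhibitors and set aside three portions of about 20 micrograms of total protein.
2. Denature each in 0.5% SDS and 40 mM DTT at 100°C for ten minutes, then cool.
3. To the first, add the supplier's reaction buffer, NP-40 to 1% and PNGase F. The NP-40 matters because SDS otherwise inhibits this enzyme.
4. To the second, add Endo H with its own buffer. Give the third buffer alone as a mock.
5. Incubate for one hour at 37°C. Digest RNase B alongside and check it on a stained gel to verify that both enzymes are active.
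6. Add reducing sample buffer, heat as usual and blot the three reactions in neighboring lanes.

If PNGase F brings the 65 kDa band down to about 56 kDa, label the upper band N-glycosylated. Each glycan typically adds 2 to 3 kDa, so four occupied sites would explain the gap. A lower band that stays put and matches the digested product is consistent with unglycosylated chain.

Endo H will show how much of the glycan is high-mannose or hybrid. Sensitivity would not by itself mean retention in the ER, since lysosomal enzymes commonly keep such glycans for mannose 6-phosphate sorting.

If the 56 kDa band also drops, it may be a glycosylated, proteolytically processed form, which is common among these hydrolases. Antibodies against both ends or mass spectrometry would resolve that.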